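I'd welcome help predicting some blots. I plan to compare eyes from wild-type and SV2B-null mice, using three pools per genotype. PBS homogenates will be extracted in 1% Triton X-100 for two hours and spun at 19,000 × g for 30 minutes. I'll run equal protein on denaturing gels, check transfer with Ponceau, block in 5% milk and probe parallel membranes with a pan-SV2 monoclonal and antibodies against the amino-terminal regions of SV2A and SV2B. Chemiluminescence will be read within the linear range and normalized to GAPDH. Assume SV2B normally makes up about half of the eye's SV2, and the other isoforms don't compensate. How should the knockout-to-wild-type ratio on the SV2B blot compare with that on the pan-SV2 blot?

Each ratio depends on how much of that antibody's wild-type signal comes from SV2B. An isoform-specific antibody loses its entire target in the knockout, whereas the pan-SV2 antibody still sees SV2A and any SV2C. With SV2B making up half the total and no compensation, half of the pan-SV2 target remains.

Cross-reaction of the SV2B antibody with SV2A deserves consideration, because the isoforms are related and run as broad, overlapping glycoprotein bands. However, their amino-terminal regions are among their most divergent parts, which is why these are used to raise selective antibodies. With equal amounts of the two isoforms, detecting SV2A at a tenth of the efficiency would give a ratio of only about 0.09. The antibody would have to recognise both almost equally to erase the difference between blots, which is unlikely. The knockout lanes will themselves expose any such residual binding or unrelated bands.

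The pan-SV2 ratio also assumes similar recovery and detection of the isoforms. The monoclonal recognises a shared epitope, and related vesicle proteins should extract similarly in 1% Triton. Even a twofold bias in either direction would only move the ratio to about 0.33 or 0.67, leaving it well above that on the SV2B blot.

The knockout-to-wild-type ratio should therefore be near zero on the SV2B blot and roughly 0.5 on the pan-SV2 blot, with the SV2A blot staying near 1. The SV2B band should essentially vanish, while the pan-SV2 signal, integrated over the whole broad band, should fall by about half. The planned method is suitable for showing this.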